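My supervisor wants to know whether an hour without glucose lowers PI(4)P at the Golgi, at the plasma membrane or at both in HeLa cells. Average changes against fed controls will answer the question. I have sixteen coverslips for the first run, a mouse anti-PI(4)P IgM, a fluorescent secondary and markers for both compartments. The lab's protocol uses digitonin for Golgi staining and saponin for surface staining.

I will divide the coverslips between the two detergent protocols first, with fed and starved cells in each. That gives four coverslips for every combination.

Such a split is wasteful when the stain is recombinant SNAP-P4C, which shows surface, Golgi and endosomal pools together after warm aldehyde fixation and cold saponin. My reagent is an antibody, though. It shows the Golgi after digitonin and the plasma membrane after saponin, largely missing the other pool each time. The lab's protocol is therefore right as written.

Within each arm, I will stain fed and starved cells side by side, hold the microscope settings constant and reserve a coverslip from each condition for secondary antibody alone. I will outline the relevant compartment from its marker, subtract background from the mean intensity, and divide the starved average by the fed average. Then I will repeat the run with independent cultures.

The report will give one fold change for the Golgi and one for the plasma membrane, each against its own control, which is what my supervisor asked for.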